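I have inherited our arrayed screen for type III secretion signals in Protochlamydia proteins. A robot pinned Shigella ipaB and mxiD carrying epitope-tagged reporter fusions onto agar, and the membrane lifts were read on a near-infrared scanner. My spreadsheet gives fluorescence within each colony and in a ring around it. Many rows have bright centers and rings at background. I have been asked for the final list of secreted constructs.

These ring values are still halos, so background readings cannot exclude secretion, however precise the scanner. I need liquid cultures of every ring-negative construct in both strains, then tag immunoblots of pellets and 25-fold concentrated supernatants, with lysis and secretion controls.

My brightest expressers could mislead me there by shedding detectable traces. I'll calculate (S/c)/(S/c + P), using unsaturated supernatant (S) and pellet (P) intensities and their ratio of loaded culture volumes (c). I'll accept only a clear, ipaB-specific share, judged beside known secreted and non-secreted fusions.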